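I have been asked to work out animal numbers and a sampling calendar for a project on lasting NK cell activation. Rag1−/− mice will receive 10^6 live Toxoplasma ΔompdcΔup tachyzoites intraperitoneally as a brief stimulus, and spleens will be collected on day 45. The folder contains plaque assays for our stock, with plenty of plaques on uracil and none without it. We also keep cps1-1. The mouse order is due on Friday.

The calendar assumes that these parasites never divide, but blank plates only argue against reversion. This strain starts replicating near 1 µM uracil, whereas cps1-1 needs roughly thirty times more. At this dose in Rag1−/− mice, I should expect about tenfold expansion and deaths within two to three weeks. Ordering spare animals will not get me day-45 spleens.

First I will infect fibroblasts with washed parasites of each strain, supply zero or 0.25–512 µM uracil in twofold steps, and count parasites in 50 vacuoles per culture at 32 hours. Three independent runs in duplicate should show where each rises above its zero control. If our stock responds far earlier, I will propose cps1-1, which these mice reportedly tolerate.

Feeding on host uracil is likely but unproven, so the main order must await a four-week pilot with wild-type controls and humane endpoints. It needs parasite counts through day 12, reculture with and without uracil, and serum IFN-γ, IL-12 and IL-10. Keeping ΔompdcΔup would mean finishing around day 12 and asking a different question.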